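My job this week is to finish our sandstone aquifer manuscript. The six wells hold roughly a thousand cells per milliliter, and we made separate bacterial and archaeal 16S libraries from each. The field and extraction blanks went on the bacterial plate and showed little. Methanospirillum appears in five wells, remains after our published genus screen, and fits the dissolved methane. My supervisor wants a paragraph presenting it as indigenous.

I cannot write that yet, because our blanks only met bacteria-specific primers. The published screen shares that blind spot, having grown out of bacterial work. Methanogens do appear in extraction blanks, and dissolved methane cannot tell me where this DNA originated.

I will sequence the saved blanks and a no-template reaction with our archaeal primers, however empty the gel looks, then compare unfiltered Methanospirillum variants at single-nucleotide resolution. Recurrence in wells alone earns "probable resident," while similar representation in blanks means "possible contaminant." Until then, my draft will say "origin unresolved."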